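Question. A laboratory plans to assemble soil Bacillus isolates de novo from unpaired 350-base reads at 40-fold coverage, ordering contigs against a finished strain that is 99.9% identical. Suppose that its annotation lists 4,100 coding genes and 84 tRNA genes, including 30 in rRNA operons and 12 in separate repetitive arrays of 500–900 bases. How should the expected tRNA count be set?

Model answer. Divergence from the reference is the natural worry, but such close relatives should have similar tRNA sets. The real issue is that the count follows a process that may retain sequences unequally. Poorly retained ones then read low, however much data is collected. Single-cell RNA assays using several probes per gene show this pattern: genes with fewer effective probes are undercounted, perhaps through differences in binding.

Here, repeats longer than a read can break contigs, so expecting 84 would probably condemn good drafts.

In E. coli K-12, similar assemblies keep about 46 of 86 tRNA genes, and greater coverage doesn't help. Contig-breaking arrays tend to be lost outright instead of collapsing, as are most tRNAs in rRNA operons. For Bacillus this is a suspicion to test. Subtract all genes at those loci, keeping no representatives: 84 − 30 − 12 gives about 42, although a few more may survive. Check whether the loci coincide with contig breaks, then centre the acceptance window on the median of several trusted assemblies processed the same way.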